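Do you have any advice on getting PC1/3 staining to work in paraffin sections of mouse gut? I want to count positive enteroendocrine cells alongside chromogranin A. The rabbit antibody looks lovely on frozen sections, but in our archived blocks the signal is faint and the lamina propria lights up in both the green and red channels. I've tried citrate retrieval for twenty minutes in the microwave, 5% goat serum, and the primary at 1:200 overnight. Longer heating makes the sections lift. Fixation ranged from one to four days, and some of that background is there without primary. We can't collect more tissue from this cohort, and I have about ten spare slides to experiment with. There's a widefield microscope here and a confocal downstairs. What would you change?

I'd switch to gentler, high-pH retrieval and a chromogenic polymer detection system. Your faint signal is probably epitope masking from long fixation, while background in both channels without primary is most likely autofluorescence from red cells, macrophages and eosinophils. Chromogen amplifies the former and sidesteps the latter.

Use Tris-EDTA at pH 9 in a water bath at 95 degrees for twenty minutes, then cool for thirty in the buffer. High pH can worsen lifting, so bake slides at 60 degrees for an hour or two first, avoid boiling, and use charged slides for any new sections. If they still lift, try overnight retrieval at 60 to 65 degrees. Block peroxidase with 3% hydrogen peroxide for ten minutes, then serum block, incubate the primary overnight, and use anti-rabbit HRP polymer with DAB.

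Spend one slide on autofluorescence, viewing it with no antibodies at all. If it's dark, your secondaries are responsible. An anti-mouse secondary for chromogranin A will bind the abundant immunoglobulin in lamina propria, so use another host and cross-adsorbed secondaries. Spend four more comparing citrate with pH 9 at 1:100 and 1:400, and one on a no-primary control. Save four to confirm the winner on your shortest and longest fixed blocks and try the double stain. Pancreas from any mouse makes a good positive control, as islets stain strongly.

For counting both markers in the same cell, take the winning retrieval into tyramide fluorescence, with PC1/3 in far red and chromogranin A in red. Leave green empty to identify autofluorescence, and quench with Sudan Black or TrueBlack if needed, bearing in mind that Sudan Black adds far-red background. Widefield is adequate. If that fails, DAB on adjacent sections gives reliable separate counts.

Count only nucleated epithelial cells, blinded and per crypt-villus unit, and check that fixation time is balanced between groups. Score the markers independently, since some PC1/3-positive L cells have little chromogranin A. If PC1/3 never works, try another antibody validated for paraffin.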